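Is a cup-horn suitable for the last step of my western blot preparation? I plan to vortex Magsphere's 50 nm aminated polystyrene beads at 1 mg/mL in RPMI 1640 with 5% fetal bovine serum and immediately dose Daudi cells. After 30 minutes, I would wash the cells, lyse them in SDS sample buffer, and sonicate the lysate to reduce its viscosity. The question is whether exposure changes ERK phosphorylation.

Yes, it is. Cup-horn sonication does clump these particular beads when they are suspended in RPMI with 5% serum, and that matters if you then put the suspension on cells. In your procedure, the sonicator comes in only after the exposure has ended and the cells have been lysed. The living cells meet freshly vortexed beads, which are mostly single, and nothing you do to the lysate can alter the dose they received. Shear the DNA with your usual settings and load the gel.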